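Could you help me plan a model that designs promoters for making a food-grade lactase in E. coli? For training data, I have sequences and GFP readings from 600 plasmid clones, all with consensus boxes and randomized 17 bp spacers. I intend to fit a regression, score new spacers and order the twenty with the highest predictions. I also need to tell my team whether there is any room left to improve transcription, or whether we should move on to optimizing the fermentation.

The standard route is to train on all the clones and validate on a held-out subset, but both sets contain only promoters that cells survived. With your architecture, most variants could be missing. A model could validate well, learn an artificial ceiling and favor motifs that restrain transcription. Your team might then abandon promoter work too early.

First, audit the library, because everything else depends on it. Reassemble it in parallel with a low-activity version using 15 bp spacers and a version lacking both boxes. Replicate each, holding DNA quantity and competent cells constant. Take the ratio of your colony yield to each control's as estimated survival. Treat a shortfall outside replicate variation as a sign of selection.

Second, sequence several dozen clones from each assembly. Compare motif frequencies, including those in your training set, with the box-free library to account for synthesis, and with 1/4^k for k specified bases at one site. Regression on brightness can overlook a feature that nearly every survivor has.

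Third, move the library and your leading promoter to a weaker ribosome binding site. Finding stronger variants only there would implicate protein cost. Finding none would not show that transcription is exhausted, since making the RNA may itself be the problem.

Fourth, before putting any enriched motif into your twenty designs, fix it in an otherwise randomized pool and see whether output falls.

Finally, let the audit determine the modeling. The evidence for this risk is confined to one host, vector and reporter, and if your yield and composition match the controls, you can train as planned. If they don't, try repression until the assay, single-copy cloning or an unrelated reporter. These are unverified remedies, so collect new training data only when both measures approach the controls. Meanwhile, restrict predictions to recoverable promoters, and tell your team that the current best is a lower bound on achievable strength. Repeat the audit with lactase, whose transcript may be tolerated differently.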